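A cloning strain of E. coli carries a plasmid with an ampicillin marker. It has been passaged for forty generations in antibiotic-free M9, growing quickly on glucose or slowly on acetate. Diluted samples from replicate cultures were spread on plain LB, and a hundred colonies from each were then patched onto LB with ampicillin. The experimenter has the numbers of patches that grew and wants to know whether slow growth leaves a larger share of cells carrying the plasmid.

Suppose a culture contains N viable cells per mL, of which a fraction f carry the plasmid. Plating v mL of original sample gives, on average, Nvfr₁ carrier colonies and Nv(1 − f)r₀ others, where each r is the probability of forming a colony. The carrier share among colonies is therefore fr₁/[fr₁ + (1 − f)r₀].

Recovery probabilities become a concern when cells are plated after β-lactam exposure in minimal medium. Wall-damaged survivors may then die on rich agar, to an extent that depends on growth conditions, and counting in liquid is needed. Here the cultures were antibiotic-free, and ampicillin was encountered only after colonies had formed. The plated cells had no such damage, so both probabilities can be taken as near one, and the expression reduces to f.

The usual estimate follows. If k of m patches grow, estimate f as k/m, with binomial standard error √[f(1 − f)/m]. Calculate this for each culture, then compare glucose with acetate using independent cultures as the replicates. The plates are sufficient.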